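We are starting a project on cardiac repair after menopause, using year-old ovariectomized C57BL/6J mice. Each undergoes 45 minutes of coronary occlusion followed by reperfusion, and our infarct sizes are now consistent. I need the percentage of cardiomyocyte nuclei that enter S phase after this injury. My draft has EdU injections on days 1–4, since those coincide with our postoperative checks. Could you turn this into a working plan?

Run a pilot of staggered four-day labeling windows across three weeks before committing to any schedule. Each EdU dose is available only briefly, and muscle cells can replicate DNA well after the inflammatory burst. After permanent ligation in young adult FVB/NJ males, they peak near days 12–15, with the first week yielding around a tenth as much at best. Those dates are approximate, and your strain, sex, age and injury could all change them.

Start separate groups on days 1, 4, 8, 12, 16 and 19. Give each mouse 200 µg intraperitoneally on four consecutive days, and take the heart two days after its last dose. Identify cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe, then detect EdU. Report the labeled percentage of probe-positive nuclei for the border and infarct separately, expecting to examine thousands per animal.

Use the strongest window for the main experiment. If an early group shows labeled interstitial cells but blank cardiomyocytes, delivery worked, and you still need the later groups before declaring the muscle unresponsive.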